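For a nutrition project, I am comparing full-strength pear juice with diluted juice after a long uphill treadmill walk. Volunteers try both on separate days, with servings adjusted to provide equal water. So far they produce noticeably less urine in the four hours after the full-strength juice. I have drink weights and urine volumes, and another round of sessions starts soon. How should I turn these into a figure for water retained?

Best answer: Start weighing stools after both drinks, or weigh volunteers before and after defecation with their bladders already empty. Pear juice contains fructose and sorbitol, which, like the carbohydrate in concentrated milk after exercise, can go unabsorbed in people with no known intolerance. The resulting stool water can cancel or exceed the urine saved.

From water consumed, subtract urine, sweat, respiratory losses and 75–90% of stool mass. Compare each volunteer's two sessions at both ends of that range, and leave the ranking open if it flips. Sessions without stool records give only maximum retention.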